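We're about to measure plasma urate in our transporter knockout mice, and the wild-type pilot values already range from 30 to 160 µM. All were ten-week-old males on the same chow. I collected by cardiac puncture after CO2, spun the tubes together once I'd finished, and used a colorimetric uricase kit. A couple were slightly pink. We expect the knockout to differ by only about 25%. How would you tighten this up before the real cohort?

My best bet is that urate formed during and after collection. CO2 hypoxia drives ATP breakdown, and xanthine oxidase in mouse blood keeps converting the released purines to urate while tubes wait. Your lowest values are probably closest to the truth.

Plot the pilot against collection order and mark the pink samples. Higher values in the earliest tubes would implicate the delay. Then make these changes:

1. Process each sample immediately. Collect into chilled lithium heparin tubes, spin within five minutes at 2,000 g for 10 minutes at 4°C, and freeze the plasma at −80°C.
2. Replace CO2 with brief, consistently timed isoflurane anaesthesia and bleed while the heart is beating, if your protocol allows. Saphenous sampling is better if you want repeated measurements.
3. Block urate production in the tube with about 100 µM allopurinol or oxypurinol, checking that it leaves your standard curve unchanged.
4. Minimise haemolysis, which interferes with colorimetric assays. Draw gently through a 23 to 25 gauge needle, remove it before emptying the syringe, and set an exclusion rule for pink samples beforehand.
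5. Run duplicates, with blanks lacking uricase if the kit permits, and check spike recovery. If recovery is poor or readings sit near the detection limit, use HPLC or LC-MS.
6. Sample littermates at the same time of day and in the same feeding state, alternating genotypes.

Try this on six wild types first, splitting each bleed between immediate processing with inhibitor and 30 minutes on the bench without it. That tests the handling effect and gives you a realistic variance. For a 25% difference at 80% power and 5% significance, you need about 12 mice per group if the CV is 20%, or 24 if it is 30%.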